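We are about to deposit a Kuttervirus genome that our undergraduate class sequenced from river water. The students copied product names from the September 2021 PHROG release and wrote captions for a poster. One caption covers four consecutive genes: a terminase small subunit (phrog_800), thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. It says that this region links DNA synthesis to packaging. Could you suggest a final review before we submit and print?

Hold that caption, because the first gene is probably a deoxynucleoside kinase. The apparent link to packaging rests on a family name, and even a perfect family match cannot show that the name is right.

Have the students list any normally single roles assigned twice. They should find another small terminase gene beside the large subunit, far from this region.

Then have them build HHblits profiles against UniRef30 and search pdb70 with every protein, including those already named. They should consider hits with probability over 80% and E-value under 1e-3, checking that the alignment extends beyond one small domain.

A broad deoxynucleoside kinase match would agree with the three neighbors, which all process nucleotides. Together with the duplicated role, that justifies submitting "putative deoxynucleoside kinase", with a note giving the former label, release and evidence. Without that agreement, report the function as uncertain.

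Confirm the same gene order in related phages, whose matching labels alone prove nothing. The caption can then describe a predicted DNA precursor cluster, adding that the kinase assignment is computational and untested.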